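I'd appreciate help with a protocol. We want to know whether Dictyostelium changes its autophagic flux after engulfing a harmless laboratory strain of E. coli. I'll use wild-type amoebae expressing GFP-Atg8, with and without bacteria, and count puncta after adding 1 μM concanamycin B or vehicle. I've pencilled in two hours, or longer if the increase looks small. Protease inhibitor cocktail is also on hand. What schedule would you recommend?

Start with 1.5 hours, and drop the idea of extending it for a bigger increase. Two hours of your dose clearly blocks flux, but it also causes a mild change in GFP-Atg8 puncta in Dictyostelium lacking atg1. Those cells make no autophagosomes, so their response cannot be canonical flux, and your wild-type dishes would not reveal it.

Ninety minutes is a usable compromise, giving the same qualitative answer as protease inhibitors when infected and uninfected wild-type amoebae are compared. Your cocktail is also a good starting option. Use an EDTA-free version for one hour at 2.5 times the recommended concentration.

Before the main experiment, pilot at least two exposure times in wild type and an atg1 knockout with your reporter. Give each inhibitor or vehicle, with and without E. coli, since it isn't established that the knockout responds the same way with bacteria present. Across independent repeats, calculate the drug-induced change for each strain.

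Use a time that gives measurable wild-type accumulation with little knockout response beside it, and compare relative flux with and without bacteria at that time.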